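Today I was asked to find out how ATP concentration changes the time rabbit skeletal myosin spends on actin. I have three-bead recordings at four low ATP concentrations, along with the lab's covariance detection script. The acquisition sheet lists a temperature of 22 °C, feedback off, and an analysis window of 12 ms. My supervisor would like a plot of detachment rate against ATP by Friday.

My first question is whether I can trust each detected ending. Under isometric feedback I would be wary, because covariance can rise for a few milliseconds with the head still attached. There I would reconnect events whose gap was below two windows and whose motor-bead force stayed off baseline, before applying any duration cutoff.

But the sheet says feedback was off. The condition that calls for the repair is missing, and without feedback the force test may distinguish poorly between continued binding and a quick second attachment. I'll use the script as it stands.

For each recording, I'll fit two Gaussians to the covariance values and accept excursions that go from the unbound mean to the bound mean and back. I'll set their boundaries at the threshold of least overlap and reject anything under 24 ms. If the remaining lifetimes look exponential, the rate is 1/(mean duration − 0.024 s). After my usual look at the detections over the raw traces, I'll plot the four rates against ATP.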